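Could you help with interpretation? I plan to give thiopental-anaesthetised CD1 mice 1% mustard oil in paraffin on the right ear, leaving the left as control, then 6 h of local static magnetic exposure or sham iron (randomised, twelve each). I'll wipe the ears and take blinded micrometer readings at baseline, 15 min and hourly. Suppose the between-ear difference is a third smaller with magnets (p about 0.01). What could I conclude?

The main thing to consider is what else differs between your groups besides the field. Ear swelling depends on blood flow, so contact, shielding and cooling by a piece of metal could all affect it. Your iron sham should reproduce those effects if it has the same shape and placement. Pressure would be a separate issue if two magnets pulled together across the ear, but you describe nothing like that, and a holder with a fixed gap would prevent it. I see little reason to expect a mechanical difference large enough to remove a third of the swelling.

Six hours under thiopental can also lower body temperature and blood pressure, altering oedema. To explain your result, though, the magnet group would have to be systematically colder or more deeply anaesthetised. With randomisation and the same warming and top-up rules, this should mainly affect the overall response and its scatter. Wiping and repeated micrometer compression are likewise shared between groups, and blinding protects against squeezing one group harder.

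Finally, a between-ear difference can shrink because the control ear thickens. That would require the untreated left ear to gain a third as much as the inflamed ear, only in the magnet group. This is implausible with local exposure, and your baseline and left-ear readings will show it directly.

You could therefore conclude that local static magnetic exposure reduced acute mustard oil ear swelling by about a third relative to sham in anaesthetised CD1 mice, taking the p value to come from your planned comparison across mice. Report the confidence interval, both ears' time courses, and the field strength and gradient at the ear. The result would not identify whether sensory nerves, blood flow or vascular leakage were responsible, and it would not establish pain relief or benefit in established inflammation.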